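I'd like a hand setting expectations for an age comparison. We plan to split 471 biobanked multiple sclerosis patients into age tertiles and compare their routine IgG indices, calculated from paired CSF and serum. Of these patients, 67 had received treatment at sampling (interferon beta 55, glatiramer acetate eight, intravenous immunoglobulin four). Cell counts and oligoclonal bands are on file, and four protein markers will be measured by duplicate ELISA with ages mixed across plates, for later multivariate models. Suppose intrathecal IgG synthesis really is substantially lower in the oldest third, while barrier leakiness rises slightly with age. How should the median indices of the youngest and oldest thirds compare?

The four patients on intravenous immunoglobulin stand out, because an infusion raises serum IgG before CSF equilibrates and can lower the index. However, they make up under 1% of the cohort. Even if all four fell in one tertile of 157, they could move its median by only a few ranks. Interferon beta and glatiramer acetate have little effect on established intrathecal IgG production, and about 86% of your patients were untreated.

The slight rise in leakiness is largely handled by the index itself, which divides the CSF-to-serum IgG ratio by the corresponding albumin ratio. Extra passive transfer raises both. It can slightly dilute the contribution of locally made IgG, but that pushes in the same direction as reduced synthesis.

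You should therefore expect a clearly higher median index in the youngest third than in the oldest. The older median may still sit near or above the usual cutoff of about 0.7, but with groups this large, a substantial fall in synthesis should be readily detectable.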